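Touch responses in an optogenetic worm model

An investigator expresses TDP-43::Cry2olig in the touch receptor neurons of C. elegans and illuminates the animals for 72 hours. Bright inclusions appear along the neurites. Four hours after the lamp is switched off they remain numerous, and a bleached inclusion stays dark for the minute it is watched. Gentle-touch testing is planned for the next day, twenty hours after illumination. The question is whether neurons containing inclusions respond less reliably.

The customary approach is to accept persistent, immobile inclusions as permanent and test whenever convenient. Its weakness is that a minute of observation says almost nothing about the next day. Material with a six-hour half-life loses only about 0.2% per minute, too little for photobleaching to reveal. These inclusions can remain immobile through six hours of darkness and then dissolve at about twelve, so the investigator may be testing neurons that have already lost them.

The schedule should instead rest on a measured lifetime.

First, assign separate cohorts to imaging at lights-off and 1, 6, 12, 16 and 24 hours later. Each is used once, because blue imaging light can reactivate Cry2olig.

Second, prepare age-matched unilluminated animals and an illuminated Cry2olig-only strain. After long exposure, even Cry2olig clusters may take hours to regain mobility, making brief pulses in cultured cells a poor guide.

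Third, count inclusions within 20 micrometers of the cell body and calculate the remaining fraction:

R(t) = [N(t) − D(t)] / [N(0) − D(0)]

Here N and D are the mean counts in illuminated and unilluminated fusion animals. Mainly nuclear fluorescence in intact neurons confirms that a decline represents reversal.

Fourth, place the touch test where R is still near one, moving the illumination period as necessary. Without a curve, begin at lights-off and finish within six hours. In either case, verify inclusions in siblings during testing.

Finally, compare responses with both control groups, since the fusion damages neurons even in darkness. A twenty-hour test should be treated as a study of recovery, in which poor responses may reflect earlier damage.

The twelve-hour estimate is qualitative and comes from one low-expression model. Results elsewhere are mixed, and stronger expression or disease mutations may extend it, so each strain needs its own check.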